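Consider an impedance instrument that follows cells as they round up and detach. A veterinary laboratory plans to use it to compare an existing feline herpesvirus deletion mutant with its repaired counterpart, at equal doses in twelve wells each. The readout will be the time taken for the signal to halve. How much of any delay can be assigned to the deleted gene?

Each well responds to a whole viral genome. Assume, for this derivation, that effects add:

Halving time = baseline + edit effect + background effect + noise.

Subtracting the control mean from the mutant mean gives:

Delay = E + (Bm − Bc) + averaged noise.

Here E is the edit's effect, and Bm and Bc are the mutant and control background effects. More wells shrink only the noise. Checking the target says nothing about Bm − Bc. Shared variants cancel, so isolating E means finding the unshared ones, which may or may not affect the signal.

In herpes simplex virus 1 strain 17syn+ pairs from one source, these can include about a dozen protein-altering mutations. The feline count may differ, but the same subtraction applies and justifies checking.

Therefore, sequence both assayed stocks in full, align them to one reference, confirm the deletion and compare variant frequencies (supporting reads divided by total reads). Read the delay as E only when essentially all near-fixed variants outside the edit are shared, or when independent, sequenced mutants show it and several intact viruses do not.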